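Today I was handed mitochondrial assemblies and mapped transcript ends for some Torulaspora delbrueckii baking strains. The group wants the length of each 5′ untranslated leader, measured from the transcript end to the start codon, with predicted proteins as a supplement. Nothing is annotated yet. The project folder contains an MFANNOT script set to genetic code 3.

Every leader length depends on where I put the start. If I keep code 3, MFANNOT can choose an upstream AUA in the AT-rich leader, making the leader too short and the protein too long without any internal stop to warn me. I will switch to `-g 4` and measure to the AUG starts, checked against curated homologs. The supplement then needs its own translation, because Torulaspora reads CUN as threonine. I will join the exons and apply code 3, checking conserved positions to see whether AUA should stay isoleucine.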